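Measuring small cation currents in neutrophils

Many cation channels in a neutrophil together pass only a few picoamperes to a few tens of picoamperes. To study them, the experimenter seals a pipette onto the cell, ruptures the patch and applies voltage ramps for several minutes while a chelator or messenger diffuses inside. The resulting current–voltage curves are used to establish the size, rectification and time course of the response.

Keep an anion channel blocker, initially 100 µM NPPB, in the bath throughout. Dialysis itself opens the LRRC8A-dependent "swelling-activated" channel, even in shrinking cells, so mild hypertonicity gives no assurance. Chloride replacement is also insufficient, because gluconate is about one sixth as permeant as chloride and still carries outward current.

Use the blocker alongside gluconate solutions on both sides. Hold pipette ionic strength near 150 mM (I = ½Σcz², for concentrations c and charges z), since lower values enlarge the anion current. Suppress proton current with 100 µM free Zn²⁺, allowing for gluconate's binding of zinc and calcium. Confirm, ideally in perforated patch, that NPPB spares the channel under study.

The need for NPPB in gluconate rests on qualitative evidence, and the residue may be negligible beside large currents. Assess yours by restoring bath chloride at constant free divalents, with junction potentials corrected. A rise in outward current reveals incomplete block.

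When nothing must be delivered through the pipette, amphotericin perforated patch essentially avoids the anion current, although the NADPH oxidase may activate spontaneously.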